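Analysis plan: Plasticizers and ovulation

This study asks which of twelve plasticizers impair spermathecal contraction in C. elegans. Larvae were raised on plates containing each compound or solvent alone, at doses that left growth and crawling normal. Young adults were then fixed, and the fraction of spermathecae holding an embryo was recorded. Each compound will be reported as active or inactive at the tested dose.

Ordinarily, compounds matching solvent would be declared inactive. However, crawling may help empty a weakened spermatheca, leaving occupancy normal even when most transits would fail in motionless worms. Evidence for this is limited and comes from RNAi, so we will check directly.

Counts will serve only to advance compounds. Before clearing any, we will film first ovulations in ten bead-immobilized adults until exit or for 30 minutes, comparing failures and timings with identically mounted solvent controls. An inactive call requires normal counts and movies. Unfilmed compounds will remain unresolved, and defects seen only on film will be reported as occurring under immobilization.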